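Anything present in huge excess can change the process it was added to support, because feeble interactions accumulate. Today's reading gave an example. A positively charged dye must clump to make hydrogen under light. Concentrated ascorbate, supplied as an electron donor, ought to encourage clumping as salts do. Instead it can dissolve the dye, probably by displacing the counterions holding the clumps together.

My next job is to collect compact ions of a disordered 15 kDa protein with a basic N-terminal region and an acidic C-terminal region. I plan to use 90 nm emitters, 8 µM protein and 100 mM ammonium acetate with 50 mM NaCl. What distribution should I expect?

I too am counting on an abundant additive to keep something together. My salts correspond to the ascorbate, and the contact between the chain's ends to the clumps. The mechanism here is screening, which weakens that contact, so I expect mostly extended, higher-charge ions and few useful precursors. Sodium adducts won't compensate, as they barely change the cross section within a charge state.

The dye is rescued by adding iodide, but I need fewer ions altogether, since even ammonium acetate opens such a chain. I'll omit NaCl, start at 20 mM ammonium acetate, and record every charge state at fixed, gentle settings. Then I'll select an intense, low-charge ion whose measured mobility is compact.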